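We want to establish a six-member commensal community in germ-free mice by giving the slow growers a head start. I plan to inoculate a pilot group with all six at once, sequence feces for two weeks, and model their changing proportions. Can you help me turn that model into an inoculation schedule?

Your schedule depends on growth rates, so measure total load in the pilot. When load changes greatly, log-ratio Lotka-Volterra growth estimates can disagree entirely with absolute ones, although this is known only from one dataset involving antibiotic-treated mice.

Compute the variance of load divided by its mean. At roughly 1 or more, a rule of thumb, disregard those estimates. Even below that, require stability across omitted mice and changed penalties, plus agreement with absolute-fit rates after subtracting the reference strain's. If they fail, choose the inoculation order by testing it experimentally.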